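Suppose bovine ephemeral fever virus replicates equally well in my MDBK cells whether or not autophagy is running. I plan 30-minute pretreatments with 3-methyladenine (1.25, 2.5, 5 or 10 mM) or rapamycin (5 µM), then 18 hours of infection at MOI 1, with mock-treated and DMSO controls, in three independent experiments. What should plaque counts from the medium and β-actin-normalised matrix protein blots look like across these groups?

If replication is independent of autophagy, any difference between groups must come from something else the treatments do.

The main candidate is cell damage. Actin normalisation would partly hide it, because losing cells lowers both matrix protein and actin, while plaque counts have no such correction. However, a twofold drop in yield would require losing roughly half the productive capacity, which is unlikely after 30 minutes of exposure in a robust line such as MDBK. The concern would be greater if 10 mM 3-methyladenine remained for all 18 hours, when a viability reading on uninfected wells would help interpret any dip.

Both drugs also affect growth signalling and translation, which DMSO controls cannot cancel. However, 3-methyladenine is reversible on washout, and rapamycin, although more persistent, only partly restrains translation. A large effect on yield is therefore not the likeliest outcome.

Plaque counts should be similar across all infected groups, within ordinary assay scatter of roughly twofold, with no dose-dependent fall under 3-methyladenine and no rise under rapamycin. Matrix protein to actin ratios should likewise stay near the mock-treated and DMSO values.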